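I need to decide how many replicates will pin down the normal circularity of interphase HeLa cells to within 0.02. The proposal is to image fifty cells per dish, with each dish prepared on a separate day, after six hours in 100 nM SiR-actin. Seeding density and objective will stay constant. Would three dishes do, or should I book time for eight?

The usual worry would be pseudoreplication, but separate days give me independent dishes.

What the dishes do share is a label attached to the apparatus that shapes the cell. If a label changes its target, replication just reproduces the change. I remember that a driver line can show fly neurons with shortened branches across many brains, possibly because it harms the cells it marks.

My stain could do the equivalent. Blebs add perimeter, so circularity should read low, though I don't know by how much. Eight dishes might give me a narrow interval around the wrong mean.

The stain therefore comes before the arithmetic. SiR-actin can cause blebs and aggregates in HeLa cells under exactly these conditions. Shortening the incubation by adding verapamil risks blebs within an hour. I'll use the weaker-binding SiR-XActin, 0.5–1 µM for two hours, unwashed and without verapamil. I'll pilot three dishes beside solvent-only partners, check that their transmitted-light outlines agree, and calculate the final number from that pilot's variation between days.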